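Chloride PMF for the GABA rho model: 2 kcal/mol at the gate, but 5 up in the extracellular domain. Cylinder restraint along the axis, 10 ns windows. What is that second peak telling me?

Most likely it tells you that the cylinder forces chloride along a route it would normally avoid. Related GABA-A and glycine receptors admit ions through lateral fenestrations between subunits, so an axial barrier above those openings need not limit conduction. I would check three things, in this order.

1. Look for a bypass. Run three 100 to 200 ns simulations with free ions in 150 to 300 mM NaCl, and trace chloride entry. If it enters sideways below the peak, calculate the PMF along that route, or start from the lower vestibule with a separate bulk reference.

2. Test convergence, since 10 ns is short where charged side chains must rearrange. Check histogram overlap and compare the halves of each window. If the peak shifts by more than about 1 kcal/mol, extend the nearby windows to 50 ns.

3. Inspect the residues at that height. A misplaced loop or wrongly charged acidic residue is repeated five times, so check rotamers and pKa values, and release any side-chain restraints.

If the peak survives longer sampling and a wider cylinder, and there is no bypass, the extracellular domain may be too compact, as it can be in models kept near cryo-EM coordinates. Relax it for about 1 µs without backbone restraints or voltage and, if the entrances widen, recalculate from snapshots whose gate is still open. A peak that persists may be a real barrier worth testing by mutation. Until then, I wouldn't call it rate-limiting or use it to estimate conductance.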